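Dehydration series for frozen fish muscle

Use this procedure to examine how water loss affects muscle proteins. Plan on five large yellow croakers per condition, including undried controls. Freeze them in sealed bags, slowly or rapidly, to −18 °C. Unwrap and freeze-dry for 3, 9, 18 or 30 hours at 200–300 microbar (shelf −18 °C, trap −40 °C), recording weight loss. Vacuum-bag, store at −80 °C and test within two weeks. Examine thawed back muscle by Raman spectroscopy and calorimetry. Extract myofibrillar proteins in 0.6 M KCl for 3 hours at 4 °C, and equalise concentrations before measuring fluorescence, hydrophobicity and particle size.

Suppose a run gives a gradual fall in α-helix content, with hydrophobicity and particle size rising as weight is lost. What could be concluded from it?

Your dried samples differ from the controls in chamber time as well as water content, so oxidation deserves a thought. It would need to cause substantial cross-linking within 30 hours, in cold tissue at less than a thousandth of atmospheric pressure. With vacuum-bagging and brief storage at −80 °C afterwards, that is unlikely to drive the trend.

Water's Raman band overlaps amide I, and its contribution shrinks with drying, so it won't cancel against the controls. It is weak but could shift fitted helix content by a few points. Subtract it for each sample, and use calorimetry as supporting evidence. It cannot explain the changes in your extracts.

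Equalising concentrations also doesn't equalise what was extracted. The most damaged protein tends to stay in the pellet, which would probably understate the rises in hydrophobicity and size.

You could reasonably conclude that progressive water loss from frozen muscle promotes partial unfolding, exposure of hydrophobic regions and aggregation of myofibrillar proteins. Compare each series with its own frozen, undried control, and describe the extract results as applying to the salt-soluble fraction. The data would not identify which bonds hold the aggregates together.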